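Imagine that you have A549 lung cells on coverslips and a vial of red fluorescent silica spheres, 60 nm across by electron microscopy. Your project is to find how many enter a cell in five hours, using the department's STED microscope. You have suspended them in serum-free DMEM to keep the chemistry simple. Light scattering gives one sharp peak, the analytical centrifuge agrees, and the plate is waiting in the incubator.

Before you pipette, ask what was missing from both instruments. Neither contained a cell. On a membrane, silica without serum can pile into lumps micrometres wide, and washing will not reliably remove them. The lumps overwhelm your avalanche photodiodes. Dim the laser, and single particles vanish. Ask watershed to divide a lump, and it finds no valleys to cut along. You end up with no count at all.

So make a fresh suspension in DMEM with 10% fetal bovine serum. The proteins probably coat the silica and make it less sticky. Aim for 9 × 10¹⁰ particles per millilitre, about 18 µg/mL for these spheres. Incubate for five hours, wash twice, fix, and look at one coverslip.

That image is your dispersion test, and you need it because this approach has been checked in few systems. If you see lumps, reduce the dose. If you see separate dots, segment them and count those entirely within the cell. Report them as objects taken up with serum, remembering that one dot may contain several particles.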